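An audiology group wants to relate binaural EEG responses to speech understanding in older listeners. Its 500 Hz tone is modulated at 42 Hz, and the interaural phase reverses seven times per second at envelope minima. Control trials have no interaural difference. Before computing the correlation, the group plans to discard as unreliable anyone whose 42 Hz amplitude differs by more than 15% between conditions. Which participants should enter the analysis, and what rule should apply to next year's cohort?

Base inclusion on background noise and artifact rejection rates for now, and modulate near 80 Hz next year if the envelope response is to remain the quality check.

**1. Why could the 15% rule distort the correlation?**

The response to reversals is not sinusoidal, and its sixth harmonic lies at exactly 42 Hz, however long the epochs. With envelope amplitude A, harmonic amplitude H and relative phase φ, that bin reads sqrt(A² + H² + 2AH cos φ). Expect it to be modestly larger during reversals, even though a lone phase change briefly suppresses the envelope response. The rule could thus remove clean recordings from people with strong binaural responses, selecting on the very variable being studied.

**2. How should the existing recordings be screened?**

Cut epochs containing whole switching cycles, such as 4 seconds, and average their complex spectra before taking magnitudes. Plot all multiples of 7 Hz in both conditions, paying most attention to 35 and 49 Hz. Compare reversal peaks there with the difference between conditions at 42 Hz, since they may look negligible beside the whole peak. Similar sizes make overlap plausible. Do not subtract them, because the sum depends on phase.

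In that case, take envelope encoding from control trials, exclude people only on nonharmonic noise and rejection rates, and then compute the correlation. This diagnosis is only suggestive, as a periodically fluctuating envelope response could produce the same neighboring peaks.

**3. What should change for the next cohort?**

Modulate at 84 Hz. The coinciding harmonic is then the twelfth, which should have faded enough to make a mismatch more informative about quality. Interleave controls with equally large phase jumps that are identical in both ears, to match monaural disruption. Evidence across carriers, electrodes and ages is thin, so inspect 77 and 91 Hz in a pilot before fixing an exclusion rule.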